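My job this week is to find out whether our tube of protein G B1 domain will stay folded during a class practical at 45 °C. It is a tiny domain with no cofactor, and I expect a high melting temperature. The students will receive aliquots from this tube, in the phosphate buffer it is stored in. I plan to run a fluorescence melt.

Do I need a Chelex-treated comparison? I would if I were reporting the domain's inherent stability, because stray metal may raise a small protein's melting temperature. But the students get this batch in this buffer, so anything stabilizing my sample will stabilize theirs. The untreated value answers my question, whatever contributes to it.

I will melt three aliquots directly, note the result "as purified", and clear the tube for class provided the curve shows no unfolding until well past 45 °C.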